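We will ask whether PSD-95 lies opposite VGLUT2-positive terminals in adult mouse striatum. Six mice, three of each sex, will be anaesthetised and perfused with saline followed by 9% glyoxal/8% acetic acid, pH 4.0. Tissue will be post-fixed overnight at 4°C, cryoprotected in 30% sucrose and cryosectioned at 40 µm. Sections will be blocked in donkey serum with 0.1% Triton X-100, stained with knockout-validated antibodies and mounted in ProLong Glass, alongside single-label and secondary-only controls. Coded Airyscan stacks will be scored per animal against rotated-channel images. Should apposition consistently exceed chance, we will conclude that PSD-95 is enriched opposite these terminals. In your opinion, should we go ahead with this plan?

With PSD-95, I first worry about whether antibodies can reach it. Formaldehyde cross-linking can mask epitopes within the dense postsynaptic scaffold, producing weak or selective staining that neither knockout validation nor secondary-only controls would reveal. Here, however, the fixative is glyoxal with acetic acid, which tends to leave such proteins more accessible. The acidic pH suits that chemistry, so I see no reason to add protease treatment or heat retrieval.

Penetration through 40 µm with mild detergent could be uneven, but cryosectioning and this fixation both help. Missing some deep puncta would mainly reduce detection, and rotating within the image plane preserves any depth gradient. Bleed-through could imitate association, but the single-label controls address it. If one primary is from mouse, endogenous IgG should be reduced by perfusion and show up in the secondary-only sections.

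Airyscan cannot resolve the synaptic cleft, but the centres of a vesicle cluster and its postsynaptic density are roughly one to a few hundred nanometres apart, which is adequate for scoring apposition. The high-index mountant also limits aberration with an oil objective. Striatum is crowded with PSD-95 belonging to VGLUT1 inputs, so accidental neighbours will be common, and the rotated images estimate that background.

Rotation is imperfect, because both markers avoid cell bodies and fibre bundles, and turning one channel misaligns those gaps. That could inflate the margin over chance somewhat. I doubt it would create a false conclusion here, since high-magnification fields are usually mostly neuropil, and true pairing at glutamatergic terminals should give a much larger excess. You are also claiming enrichment only, without asserting an exact fraction of terminals or functional synapses.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, and that a consistent excess across the six mice would support your conclusion.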